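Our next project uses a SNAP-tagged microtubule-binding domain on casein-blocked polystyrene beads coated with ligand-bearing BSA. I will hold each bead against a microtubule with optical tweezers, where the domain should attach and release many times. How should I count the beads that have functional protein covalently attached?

First make ligand-free beads, treated identically with your complete fusion, since tag-only beads cannot reveal adsorbed active protein. An actin-binding fusion on BSA-coated silica can bind once without its coupling ligand. That evidence is slight, but it makes overcounting a risk for you. Scan 50 to 100 beads of each kind, waiting about ten rebinding intervals after any first event. If controls repeat, try better washing or blocking. If they bind once while coupled beads repeat, require two events as a workable but unproven rule, and report both counts.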